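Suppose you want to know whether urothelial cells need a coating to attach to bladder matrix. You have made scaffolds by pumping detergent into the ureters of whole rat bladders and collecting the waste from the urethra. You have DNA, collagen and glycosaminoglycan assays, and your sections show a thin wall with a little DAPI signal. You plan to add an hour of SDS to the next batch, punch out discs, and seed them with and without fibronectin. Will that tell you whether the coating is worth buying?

It may only tell you whether fibronectin helps on damaged matrix. With the urethra as its only exit, the bladder fills. Expect it to lose about half its collagen and most of its glycosaminoglycan, while keeping two to three times the DNA of a freely drained one. Your extra SDS would strip more matrix and remove little DNA.

So cut off the apex before you perfuse. Feed both ureters of a frozen and thawed bladder, with the pump at 3 ml/min, and let everything run out through the cut. If you see swelling, widen it. Give 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and a 24-hour water rinse.

Why does it work? Probably there is less stretching and pooling, although that explanation is untested. Check your own scaffolds for absent nuclei, near-native matrix and thickness, and DNA below 50 ng/mg dry weight, which may take a nuclease. Confirm that an extract is not cytotoxic. Then punch your discs and ask about the coating.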